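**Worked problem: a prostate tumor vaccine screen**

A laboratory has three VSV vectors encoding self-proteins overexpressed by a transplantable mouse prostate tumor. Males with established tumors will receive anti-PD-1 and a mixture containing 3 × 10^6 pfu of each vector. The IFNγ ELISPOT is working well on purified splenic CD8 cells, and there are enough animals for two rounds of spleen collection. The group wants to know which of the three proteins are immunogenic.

Most investigators would collect spleens on days 7 and 10, expecting everything to fade afterward. Both collections could miss a real response, because CD8 cells recognizing a VSV-encoded self-antigen can increase during antiviral contraction, and low doses can postpone detection.

Place the collections at 10 and roughly 30 days after the last injection, and eliminate nothing at the first. At each, include blockade alone and blockade plus 9 × 10^6 pfu of an irrelevant-antigen vector. Use prostate tumor cells, unrelated tumor cells, candidate peptides and a vector peptide as targets. On the second date, repeat the original cell density alongside a sparser one.

Subtract unstimulated from stimulated spots, multiply by 10^6, and divide by CD8 cells plated. A protein passes if its specific response exceeds that date's vector control. Otherwise, retest it alone at full dose.

Assign mice to dates at the outset and count losses, since survivors can flatter the average. Day 30 rests on little evidence and may not be the peak, so extend sampling when a weak signal is growing.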